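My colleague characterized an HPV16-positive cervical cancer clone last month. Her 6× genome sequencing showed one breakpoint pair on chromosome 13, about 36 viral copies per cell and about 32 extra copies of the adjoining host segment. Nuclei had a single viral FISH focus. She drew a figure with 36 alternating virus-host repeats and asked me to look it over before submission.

Data like these arise when virus and host DNA amplify together, multiplying their junctions until even light sequencing finds them. They can also arise when a virus-only array is present as well. That array has only two host junctions, and its focus may be faint or merge with the other. The closeness of 36 and 32 does not exclude it, so the figure claims too much.

I would ask for two experiments at the sequenced passage. The first is a virus-probed Southern blot, with a noncutter to reveal episomes and a single cutter to separate 7.9 kb head-to-tail units from the predicted junction fragments. Multiplying 36 by the junction fragments' fraction of the signal estimates the copies in her array.

The second is fiber-FISH with virus and flank in different colors. She should score roughly a hundred viral fibers, keeping those without host signal, and compare her highest alternating counts with the blot estimate.

The correction could be slight. Until she knows, her legend should say that an alternating array is supported and additional virus-only arrays are not excluded.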